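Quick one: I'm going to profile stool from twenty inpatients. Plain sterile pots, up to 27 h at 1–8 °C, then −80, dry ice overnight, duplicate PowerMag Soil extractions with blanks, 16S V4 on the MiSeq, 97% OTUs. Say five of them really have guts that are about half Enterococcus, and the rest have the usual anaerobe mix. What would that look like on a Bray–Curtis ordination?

I'll start with whether a gut that is half Enterococcus would still look that way after this handling. Unpreserved stool can change, but enterococci grow very slowly, if at all, at 1–8 °C, and anaerobes that die from oxygen exposure generally keep their DNA over a day. Taking a sample from 1% to 50% would need about a hundredfold relative enrichment, or nearly seven doublings. I can't see that happening in 27 refrigerated hours, and freezing and dry ice should add little change.

I also wonder about recovery, since Enterococcus has a tough wall and 16S copy numbers differ between taxa. PowerMag Soil includes bead beating, however, and even a twofold under-recovery would turn 50% into about 33%, which is still conspicuous. The common gut enterococci are so similar across V4 that they should fall largely into one 97% OTU, giving all five patients the same dominant feature.

On relative abundances, Bray–Curtis is one minus the summed shared abundance. Two samples that each have half their reads in that OTU can therefore be no more than about 0.5 apart. Against a sample with almost no Enterococcus, they must be at least about 0.5 apart, and I'd roughly expect 0.7–0.9 because their remaining anaerobes will differ too. The other fifteen might differ from one another by roughly 0.5–0.8.

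So I'd expect the five to form a recognisable group displaced from the other fifteen, most likely along the first principal coordinate, with Enterococcus abundance tracking that axis. The fifteen should make a looser cloud, the five should retain some spread from their differing background communities, and extraction duplicates should sit almost on top of each other.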